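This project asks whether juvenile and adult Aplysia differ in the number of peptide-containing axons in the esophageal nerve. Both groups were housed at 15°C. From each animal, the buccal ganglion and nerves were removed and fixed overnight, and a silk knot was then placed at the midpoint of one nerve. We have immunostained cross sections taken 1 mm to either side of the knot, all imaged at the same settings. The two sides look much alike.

**Timing.** A three-day delay is needed when a nerve is tied in a living animal to reveal where its axons originate. In that design, the disconnected portion fades slowly, and similar staining on both sides after a day is uninformative. Our knots were placed on fixed tissue, where neither transport nor degeneration continues. They serve as landmarks, and matching sides are expected. We will analyze the existing sections as ordinary anatomical samples.

**Counting.** An observer unaware of age group will count stained axon profiles using one threshold, set from sections processed without primary antibody. Folded or crushed sections will be excluded before the groups are revealed. Counts from the two positions will be averaged to give one value per animal.

**Comparison.** We will plot those values, compare the groups with Welch's t test, and report the adult mean minus the juvenile mean with its 95% confidence interval. Conclusions will concern the number of detectable axons, with no claim about where their cell bodies lie.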